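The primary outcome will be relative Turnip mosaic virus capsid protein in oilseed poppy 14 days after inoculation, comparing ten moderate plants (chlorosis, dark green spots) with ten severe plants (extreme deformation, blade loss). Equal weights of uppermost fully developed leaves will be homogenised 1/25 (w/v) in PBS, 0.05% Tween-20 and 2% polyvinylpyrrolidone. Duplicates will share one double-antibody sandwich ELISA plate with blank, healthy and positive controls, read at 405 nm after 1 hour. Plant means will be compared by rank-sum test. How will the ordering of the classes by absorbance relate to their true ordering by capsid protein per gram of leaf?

The ordering by absorbance should match the true ordering, so the class with higher readings will be taken to contain more capsid protein per gram of leaf. Equal tissue weights are extracted at the same ratio and measured on one plate for the same time, and sandwich ELISA signal rises with the antigen captured.

Severely deformed leaves may differ in phenolics, latex and pigment, which raises the question of whether the sap itself could shift the readings. To reverse the order, it would need to alter binding or background consistently in one class by more than the real antigen difference. That is unlikely here. Both classes supply the same leaf position from the same species, the sap is diluted 25-fold in buffer, polyvinylpyrrolidone binds phenolics, and Tween limits nonspecific adsorption. The extract is also washed away before conjugate and substrate are added, so leaf colour contributes essentially nothing at 405 nm.

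Once the blank and healthy wells read low and the positive control reads clearly high, blank-subtracted duplicates will be averaged to give ten values per class. These will be compared by a two-sided rank-sum test, which needs only their order and does not require a linear response. Individual values and class medians will be reported, without treating absorbance ratios as fold differences in protein. Significantly higher absorbance in either class will mean greater capsid accumulation in that class, while a nonsignificant result will mean that no difference was resolved.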